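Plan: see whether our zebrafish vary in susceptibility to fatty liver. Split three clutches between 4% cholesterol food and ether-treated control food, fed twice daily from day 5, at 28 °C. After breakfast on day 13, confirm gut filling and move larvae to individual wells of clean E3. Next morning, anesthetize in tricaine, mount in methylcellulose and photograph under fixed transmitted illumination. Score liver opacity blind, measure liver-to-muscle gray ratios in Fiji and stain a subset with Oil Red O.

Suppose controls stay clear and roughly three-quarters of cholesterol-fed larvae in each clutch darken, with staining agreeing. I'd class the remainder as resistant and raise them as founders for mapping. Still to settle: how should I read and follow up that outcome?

Clear controls and agreement with Oil Red O would make a good case that the darkening reflects diet-dependent liver lipid. Ether-treated food covers the solvent, and fixed illumination with a muscle reference limits optical artifacts. Checking gut filling excludes larvae that skipped breakfast, although it says less about cumulative intake. The harder question is what a clear liver means on that particular morning.

Moving larvae into clean E3 starts a fast of roughly a day, and that fast may help produce the phenotype. When feeding stops, lipid is mobilized and redistributed to the liver, and cholesterol-loaded larvae may accumulate it there while controls do not. Onset would then depend on the size of the last meal, gut clearance and body reserves. A single photograph could catch a response still developing, with three-quarters already dark and the rest due to follow. Conversely, some larvae may have darkened and already cleared. Oil Red O would agree in either case, because it samples the same moment.

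The repeated one-quarter fraction is tempting to read as recessive segregation, but that would require both parents of every clutch to be carriers. Clutches on an identical feeding and fasting schedule could just as easily reach the same point on a shared time course. Raising those larvae could commit you to months of mapping differences in meal size or timing.

I would read the remainder as clear at one time point, with a substantial risk that they are not resistant. My one change is to follow individuals through the fast before choosing founders, imaging at transfer and at roughly 24, 48 and, if they remain healthy, 72 hours, alongside equally fasted controls to reveal starvation steatosis. If nearly all eventually darken, the variation is in onset. Refeed and raise as candidates only those that stay clear throughout. I am confident that one image cannot separate these explanations, though less sure how many will darken late.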